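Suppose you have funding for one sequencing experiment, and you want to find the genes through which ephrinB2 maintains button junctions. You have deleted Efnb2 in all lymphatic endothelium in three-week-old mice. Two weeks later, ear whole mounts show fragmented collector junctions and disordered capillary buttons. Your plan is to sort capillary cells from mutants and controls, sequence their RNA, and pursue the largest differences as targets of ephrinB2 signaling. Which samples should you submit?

First add mice in which collectors lose Efnb2 while capillaries keep it, verify that with a reporter, and compare their buttons with those of tamoxifen-treated littermates. Collector damage can disorder untargeted buttons within two weeks, with no further insult, so your supposed targets could be responses to failing collectors. If the defect appears, sequence those capillaries too, and treat shared changes as possibly indirect. The evidence so far is only ear imaging, which is why you check. To claim a local pathway, you need capillary-restricted or sparse deletion with healthy collectors.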